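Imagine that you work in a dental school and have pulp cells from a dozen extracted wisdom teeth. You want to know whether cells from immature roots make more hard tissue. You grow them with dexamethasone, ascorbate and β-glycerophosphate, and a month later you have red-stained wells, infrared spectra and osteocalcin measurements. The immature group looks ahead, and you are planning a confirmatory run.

Before you repeat it, ask who chose the phosphate dose. The cells did! Their alkaline phosphatase frees it from β-glycerophosphate, so exposure varies by donor, grows with culture age and collapses at each feed. And phosphate itself changes osteocalcin expression.

Take that decision back. Drop the β-glycerophosphate, and add sodium phosphate to 3 mM from a sterile 0.3 M stock at pH 7.4. For RNA, also induce some wells without it. Now, that dose comes from slim evidence in marrow cells, with mixed outcomes between labs, so titrate it for pulp and check that phosphate stays level in used medium.

Next, what is that red material? Both your stain and your spectrum can pass off precipitate as proper mineral. So wash and fix in Tris-buffered saline, scrape into 1 M hydrochloric acid, wait 48 hours at 37 °C and spin. Read calcium with o-cresolphthalein complexone and phosphate with malachite green. Divide the first by the second, in moles. Bone is around 1.63. If you get something near 1, suspect precipitation.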